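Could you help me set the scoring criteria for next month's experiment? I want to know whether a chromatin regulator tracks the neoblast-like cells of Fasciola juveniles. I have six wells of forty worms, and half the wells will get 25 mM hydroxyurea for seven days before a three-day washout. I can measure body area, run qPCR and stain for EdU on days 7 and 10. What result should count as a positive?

Most people would look for a dip followed by a rebound, taking renewed growth as proof of recovery. At your dose, expect growth to resume while EdU-positive nuclei remain scarce, so that rule could fail a real neoblast gene.

On both days, compare your gene, nanos, argonaute and 24-hour EdU pulse counts with age-matched controls. Score it positive if it falls and stays low with the others. Demand a rebound only under a treatment shown to let labelling return. Evidence here is sparse, so let your own EdU counts settle which pattern applies.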